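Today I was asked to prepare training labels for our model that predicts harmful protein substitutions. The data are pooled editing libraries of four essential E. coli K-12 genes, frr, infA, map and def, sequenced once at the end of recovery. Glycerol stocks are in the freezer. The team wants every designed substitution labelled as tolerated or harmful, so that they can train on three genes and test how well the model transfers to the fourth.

Most people would label everything detected as tolerated and start training. But defective variants can outlast recovery, and each gene sheds them at its own pace. I would be giving each gene a different rate of false labels, which could masquerade as poor model transfer.

So I need a time course first. I will check synonymous coverage, expand the stocks overnight and sample generation zero. Then I will passage triplicates at OD600 0.5 or less, moving about 1,000 edited cells per variant. I will sequence at 5, 10 and 15 generations, counted by summing log2(final OD/starting OD).

At matched depth, I will plot each gene's fraction of edits below about ten reads. Labels must come from one endpoint where all four curves have flattened, even if that takes longer. Variants present there count as tolerated, while those never seen at all stay unlabelled because editing may have failed.

Slow but viable variants can vanish too, so "harmful" will include them. I will flag steadily declining survivors and check catalytic residues before handing anything over.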